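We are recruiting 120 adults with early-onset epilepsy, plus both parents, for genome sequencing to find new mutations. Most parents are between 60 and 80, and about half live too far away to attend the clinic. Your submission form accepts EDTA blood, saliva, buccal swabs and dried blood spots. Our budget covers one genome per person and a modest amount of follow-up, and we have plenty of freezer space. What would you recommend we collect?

Collect EDTA blood from everyone you can, since it gives the most consistent DNA for trio comparisons.

1. Take two 4 to 6 ml tubes each, extracting one and freezing the other at −80°C. For distant parents, arrange local draws and next-day shipping.
2. Post saliva kits where blood is impractical. Saliva works well, but bacterial DNA reduces usable coverage, so request two tubes and allow for extra sequencing.
3. Bank buccal swabs from the patients to check suspected mosaic variants in a second tissue. Swab the parents too, since occasionally a blood clone with a deletion makes inherited variants in that region look new. Cheek cells can reveal the missing alleles, whereas saliva DNA is largely from blood cells.

I wouldn't sequence from swabs or blood spots, as yields are less reliable. Age-related blood clones in parents rarely affect de novo calling, but cover incidental findings in your consent. Ask about donor marrow transplants, which compromise both blood and saliva.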